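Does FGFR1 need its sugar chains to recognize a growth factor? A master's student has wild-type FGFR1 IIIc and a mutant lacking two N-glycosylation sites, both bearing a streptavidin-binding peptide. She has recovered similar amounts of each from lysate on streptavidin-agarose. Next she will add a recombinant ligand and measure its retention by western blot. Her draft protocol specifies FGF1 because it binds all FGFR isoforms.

**1. Which change to her protocol matters most, and why?**

She should begin with FGF2. Despite being less basic, FGF1 can attach strongly to the resin itself. That ligand elutes alongside receptor-bound ligand and could disguise a loss of binding.

**2. How should she run and score the assay?**

She should incubate receptor beads and an equal volume of empty beads with 5 µg FGF2 each for one hour at 4°C. After washing with lysis buffer containing 0.3% Nonidet P-40 and then PBS, she elutes in Laemmli buffer and blots for ligand and receptor. The score is (FGF2 on receptor beads − FGF2 on empty beads) / captured FGFR1. These conditions are not widely tested, so she must first see that empty beads retain far less than wild-type beads.

**3. Would matching scores prove that the mutant behaves normally?**

They would not. In 500 µL, the ligand is near 600 nM and might saturate both receptors, so she needs lower doses too. A receptor that binds in lysate may also never reach the cell surface.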